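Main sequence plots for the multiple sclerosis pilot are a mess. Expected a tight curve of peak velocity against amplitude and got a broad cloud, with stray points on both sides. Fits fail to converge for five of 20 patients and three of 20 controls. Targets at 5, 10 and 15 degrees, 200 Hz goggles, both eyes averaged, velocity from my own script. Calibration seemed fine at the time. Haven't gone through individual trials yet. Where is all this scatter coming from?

With controls failing too, I'd suspect processing first. In order of likelihood:

1. Blinks, dropouts and split or merged saccades are being counted as real events. Remove about 100 ms around signal loss, and keep only the primary saccade to each target.

2. Your velocity calculation is unreliable. Raw differencing amplifies noise, while heavy smoothing flattens peaks. Try a second order, five sample Savitzky-Golay derivative, and check for irregular timestamps.

3. Averaging mixes a good eye with a poorly tracked one. It also blurs internuclear ophthalmoplegia, which is common in MS and slows the adducting eye. Fit each eye and direction separately, and keep slow saccades with clean traces.

4. The goggles slipped. Look for drifting fixation positions, and recalibrate between blocks.

Start by plotting both eyes' raw position and velocity for ten stray points and ten typical ones from a failed control. Gaps or misplaced boundaries indicate the first cause, clean position with jagged velocity the second, and disagreement between eyes the third.

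The fits may still fail after cleaning, because 5 to 15 degrees barely constrains the plateau of an exponential. Use a square root fit against measured amplitude, compare predicted velocity at 10 degrees, and add 20 to 30 degree steps next time.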